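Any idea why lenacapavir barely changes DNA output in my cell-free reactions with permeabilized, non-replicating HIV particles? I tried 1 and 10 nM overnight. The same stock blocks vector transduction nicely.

Your doses are probably too low for this readout. Lenacapavir blocks transduction at subnanomolar concentrations largely by disrupting nuclear import and integration, whereas stopping DNA synthesis takes much higher capsid occupancy. Cell-free reactions can also contain tens of nanomolar CA, so even 10 nM drug may leave most sites empty.

I'd run 0, 10, 30, 100, 300 and 1,000 nM at matched DMSO, preincubating with permeabilized particles for 15 to 30 minutes before adding dNTPs. Make dilutions in DMSO, since the compound is poorly soluble in water. Include no-dNTP and 10 µM efavirenz controls, and repeat the series with tenfold fewer particles. A shift toward lower doses supports drug depletion.

If the curve stays flat, check these in order:

- Your amplicon may be too early. Strong-stop DNA depends little on capsid integrity, so measure a product made after second-strand transfer.
- Plasmid carryover may be masking inhibition. If the negative controls stay high, DNase-treat intact particles and wash before permeabilizing.
- High IP6 can oppose capsid damage by the drug. Try the lowest concentration that still gives good late DNA yield.

PF74 at 10 to 20 µM is a useful independent check. If neither drug works and omitting IP6 also does little, titrate the permeabilizer upward, because the cores may still be sheltered inside their envelopes.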